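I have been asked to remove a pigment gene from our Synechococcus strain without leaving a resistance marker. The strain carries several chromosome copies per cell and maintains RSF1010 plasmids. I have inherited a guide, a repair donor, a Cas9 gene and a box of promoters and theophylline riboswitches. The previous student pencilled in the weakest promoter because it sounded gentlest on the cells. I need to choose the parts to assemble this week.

A colony from a polyploid cell is only a clean mutant once every wild-type copy is gone. So I need plenty of Cas9 after induction, as well as very little before it. The pencilled promoter might give me lovely transformants that hardly edit.

My starting point will be what works in Synechocystis: Ptrc with its own 5′ UTR and constant region, then riboswitch B and untagged Cas9. PconII designs edit poorly there, and riboswitch C leaks despite being weak.

That guidance rests on few loci in another host, so I will compare it with the pencilled design and a control lacking Cas9 expression before committing. I will select without inducer, then plate dilutions with and without theophylline, starting at 0.25 mM. I want many transformants, heavy killing on induction and survivors with no wild-type PCR band. I will rank designs by fraction surviving multiplied by fraction of survivors edited.

For plasmid removal I would use PnrsB driving LVA-tagged MazF, but first I must check whether my strain has the necessary nickel regulators.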